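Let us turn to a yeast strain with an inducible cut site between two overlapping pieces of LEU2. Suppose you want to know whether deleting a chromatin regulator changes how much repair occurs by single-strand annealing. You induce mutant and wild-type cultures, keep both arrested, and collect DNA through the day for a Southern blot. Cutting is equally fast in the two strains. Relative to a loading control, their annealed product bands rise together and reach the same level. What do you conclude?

You may remember that chromatin mutants can fool us with this reporter. That happens when we infer repair from growth, because a colony can contain the annealed product and still fail on a plate lacking leucine. But look at what we measured. The band is the repaired DNA itself, and it appears whether or not LEU2 is expressed. So we read the blot in the ordinary way. With matching cutting and matching product curves, the deletion has no detectable effect on the timing or yield of annealing under these conditions.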